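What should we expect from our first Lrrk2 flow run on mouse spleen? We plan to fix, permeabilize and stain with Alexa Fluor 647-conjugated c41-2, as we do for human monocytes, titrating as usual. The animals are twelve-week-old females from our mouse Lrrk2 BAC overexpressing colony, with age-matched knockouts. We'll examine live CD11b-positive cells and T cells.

Moving an assay between species can turn a positive into an apparent negative, provided the new material gives too little signal to cross the detection limit. That is the danger with wild-type mice. Their cultured macrophages contain about a fifth of the human LRRK2 level, probably why even a good antibody can fail to distinguish their cells from knockouts.

The shortage is missing from your experiment, because your colony overexpresses the protein. Macrophages from these BAC mice reach approximately human levels, and their myeloid cells are resolvable by flow.

Expect a clear shift above knockout in monocytes, and little or none in T cells. Keep your clone, run the planned titration, and subtract each population's knockout median as normal.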